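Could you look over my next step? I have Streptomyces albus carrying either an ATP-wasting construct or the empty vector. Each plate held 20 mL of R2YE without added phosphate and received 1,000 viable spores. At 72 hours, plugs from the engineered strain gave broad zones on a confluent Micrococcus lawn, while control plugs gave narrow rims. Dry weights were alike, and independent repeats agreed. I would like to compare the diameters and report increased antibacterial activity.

Go ahead. Such comparisons can mislead when the producer is sown thickly, around 10⁵ spores per plate, because crowding probably starves the control into making antibiotics too. You used 1,000 spores, and your control stayed nearly inactive. The density effect varies between labs, so the check is your own control, and yours passes.

Average the plugs within each independent culture, then report the difference in mean diameter with its confidence interval. Include the inoculum, sampling time and dry weights. Your conclusion of increased activity under these conditions needs no replating.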